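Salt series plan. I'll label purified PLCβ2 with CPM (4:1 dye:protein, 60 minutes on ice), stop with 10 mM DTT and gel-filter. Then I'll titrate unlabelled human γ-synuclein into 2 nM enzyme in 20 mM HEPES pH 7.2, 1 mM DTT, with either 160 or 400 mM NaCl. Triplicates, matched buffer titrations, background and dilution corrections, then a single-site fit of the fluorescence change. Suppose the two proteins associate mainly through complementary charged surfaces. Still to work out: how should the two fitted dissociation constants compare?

I'll follow the signal from the start. CPM attaches to cysteines, DTT consumes the excess, and gel filtration removes the fluorescent DTT adduct, leaving essentially protein-bound dye. At 2 nM, some enzyme could stick to the cuvette or bleach, but matched buffer titrations at each salt should track that, and modest loss mainly changes amplitude. Added synuclein should stay soluble and mostly free, unless the dissociation constant approaches 2 nM, where I'd use the quadratic single-site equation.

Could synuclein bind the dye itself? To dominate the curve, a small neutral coumarin would have to hold a disordered, acidic protein about as tightly as an entire complementary surface does. That seems unlikely, and nothing here suggests it. The dye more plausibly reports a changed environment when the proteins associate.

At the binding step, raising NaCl from 160 to 400 mM shortens the screening length from roughly 0.76 to 0.48 nm and reduces the gain from releasing counterions. Salt might also alter dye brightness, but separately fitted amplitudes absorb that.

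I therefore expect a larger dissociation constant at 400 mM NaCl, meaning weaker binding, plausibly by severalfold or more depending on the charges involved. I'd extend that titration further, since without a plateau it may yield only a lower bound.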